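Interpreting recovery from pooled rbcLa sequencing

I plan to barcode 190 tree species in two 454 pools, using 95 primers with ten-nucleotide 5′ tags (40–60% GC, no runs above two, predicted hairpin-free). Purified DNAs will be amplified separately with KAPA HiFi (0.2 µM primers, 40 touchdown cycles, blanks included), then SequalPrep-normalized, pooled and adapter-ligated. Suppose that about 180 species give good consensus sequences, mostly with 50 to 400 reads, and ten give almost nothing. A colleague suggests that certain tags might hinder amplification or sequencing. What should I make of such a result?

You should read it as a successful run, with about 95% recovery and ten failures most likely caused by the individual samples. The tags are an unlikely explanation.

They sit at the 5′ end, away from where extension begins, and your design excludes the hairpins, extreme GC content and homopolymers most likely to trouble PCR or 454 sequencing. Separate amplification prevents tags from competing, while 40 cycles followed by normalization evens out modest differences in efficiency. Terminal bases can bias adapter ligation somewhat, but that would shift read counts rather than reduce a typical hundred or more to almost none. A spread of 50 to 400 reads is ordinary and ample for a consensus.

Your layout also lets you answer your colleague from existing data. Each tag is used twice, so bad tags would produce failures in matching pairs, and a tag that worked in the other pool is cleared.

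Keep the 180 barcodes and repeat the ten from diluted or re-extracted DNA, since polyphenols, polysaccharides and degraded template commonly cause such failures in trees.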